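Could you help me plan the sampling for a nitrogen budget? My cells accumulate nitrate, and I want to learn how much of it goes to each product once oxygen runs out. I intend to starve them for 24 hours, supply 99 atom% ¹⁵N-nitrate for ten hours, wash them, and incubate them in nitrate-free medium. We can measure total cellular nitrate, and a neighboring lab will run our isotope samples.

Add at least three replicates, harvested after washing, just as the incubation starts. Starvation may leave old nitrate inside the cells, where washing cannot reach it, so even your nearly pure tracer could give a store that is only half labeled. Every yield would then look half its true size.

Extract those replicates by freezing and thawing, measure both ¹⁵N-nitrate and total nitrate, and take their ratio, f. Divide each product's gain in excess ¹⁵N by f, then compare it with the fall in total stored nitrate. Interpret any deficit only afterward.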